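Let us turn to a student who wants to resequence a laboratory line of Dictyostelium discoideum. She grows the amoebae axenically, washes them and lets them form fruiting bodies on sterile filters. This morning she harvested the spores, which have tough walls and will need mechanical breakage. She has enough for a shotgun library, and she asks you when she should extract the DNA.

She should extract today. You may remember that Eimeria oocysts taken from gut contents benefit from about five weeks in dichromate at room temperature, probably because the host and bacterial DNA that swamps their reads decays. But look at where these spores came from. The culture was axenic and the filters were sterile, so there was neither a host nor a bacterial population to contribute DNA. Storage would have nothing to clear away. She can break the spores, purify the DNA and make her library as usual.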